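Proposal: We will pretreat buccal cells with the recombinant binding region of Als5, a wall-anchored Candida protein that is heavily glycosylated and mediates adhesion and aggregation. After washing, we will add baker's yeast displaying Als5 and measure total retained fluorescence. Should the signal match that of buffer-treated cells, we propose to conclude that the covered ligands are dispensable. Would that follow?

Review: The competitor comes from a protein that joins cells to each other, and the test cells display it too. Whenever a masking agent can bind its own kind, attachment lost at the original sites may be regained on the mask.

Bound Als5 fragment might thus retain yeast through their Als5. Total fluorescence would look normal, and you would discard important ligands. This is only a suspicion for Als5, but staphylococcal FnBPB's own domain can give unchanged adherence with clumps, possibly through bridging.

A flat signal therefore wouldn't support your conclusion. Make the main blocker a different, non-aggregating adhesin domain shown to share the ligands. Run it beside buffer, the Als5 fragment and a nonbinding domain, with proteins at equal molarity. Use microscopy to score both total yeast and the fraction in clumps. If the fragment gives steady counts with new clumps, test whether it captures Als5-positive but not Als5-negative yeast when immobilised.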